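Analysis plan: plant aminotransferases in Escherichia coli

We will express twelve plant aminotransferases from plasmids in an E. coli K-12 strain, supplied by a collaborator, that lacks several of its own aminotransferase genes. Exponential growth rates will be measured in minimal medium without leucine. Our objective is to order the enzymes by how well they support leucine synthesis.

Normalising to native-gene rescue is customary, but it would conceal a host that limits every construct to one rate. Such masking occurs with plasmid-borne pyruvate decarboxylases in one yeast host, so we will test for it here. Replicates of the wild-type parent and of empty-vector, native-gene and weak-but-functional controls will be grown in assay medium. We will rank by growth if native rescue reaches roughly 70% of the parental rate or more and clearly exceeds weak rescue. Marginal results will require confirmation by enzyme assay. If the rescues are indistinguishable, we will rank by extract activity.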